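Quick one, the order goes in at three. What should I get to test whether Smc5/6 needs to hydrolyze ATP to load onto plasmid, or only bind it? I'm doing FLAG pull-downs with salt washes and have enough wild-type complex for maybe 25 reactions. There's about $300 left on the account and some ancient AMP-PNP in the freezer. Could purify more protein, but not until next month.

Get ATPγS, the smallest pack of at least 90% purity, plus ADP if you have none. Replace the AMP-PNP if money remains, since a negative with old stock would tell you little.

Compare no nucleotide, ATP, ADP and ATPγS at 1 to 2 mM with excess magnesium. Triplicates use 12 reactions, leaving enough for a pilot, fresh AMP-PNP and linearized plasmid controls, which should wash off.

Without hydrolysis, cohesin can clamp plasmid through cold salt washes before it is fully loaded. Smc5/6 may differ, so check by warming half of each washed sample in high salt, starting with 32 °C for an hour.

If ATPγS still matches ATP, binding is probably enough, but it is slowly hydrolyzed, so confirm with a short loading incubation or AMP-PNP. If only the ATP signal survives, hydrolysis is probably required, although analogs can mimic ATP poorly. Either way, make the Walker B EQ mutant next month as an independent test, and freeze the ATPγS in single-use aliquots when it arrives.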